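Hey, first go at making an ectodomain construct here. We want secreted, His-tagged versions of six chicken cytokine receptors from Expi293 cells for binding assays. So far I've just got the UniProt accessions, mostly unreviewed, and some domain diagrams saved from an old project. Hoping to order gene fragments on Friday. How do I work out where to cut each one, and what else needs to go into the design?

Cut each receptor just before its transmembrane helix, keeping the whole ectodomain. Run the current sequences through DeepTMHMM, SignalP 6.0 and InterProScan, since your old diagrams may be out of date. Then use the AlphaFold models to place each cut in the linker, a few residues beyond the last folded domain, without separating disulfide partners.

Before Friday, compare each sequence with chicken RefSeq or Ensembl and the human orthologue. Unreviewed entries can have wrong starts or missing exons, so investigate any absent signal peptide. Published human ectodomain constructs are a useful check on boundaries.

For the usual type I receptor, use a CMV vector with a Kozak sequence, signal peptide, ectodomain, short Gly-Ser linker, His8 tag and stop codon. I'd replace the native signal peptide with an Ig kappa leader and add an AviTag before the His tag for SPR or BLI. Codon optimise for human cells, add cloning overlaps, and check the frame and whether your vector already supplies a leader.

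Test 2 to 5 mL cultures, harvest around day five, and blot both medium and cells for His. For poor secretors, try another boundary or an Fc fusion, although its dimerisation inflates apparent affinity. Expi293 medium can strip ordinary nickel resin, so buffer exchange first or use a chelator-resistant one.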